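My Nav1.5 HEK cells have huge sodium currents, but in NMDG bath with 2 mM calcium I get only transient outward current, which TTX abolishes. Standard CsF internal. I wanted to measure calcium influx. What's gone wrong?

Your internal solution is the likely problem. You are seeing internal cations leaving through Nav1.5. Caesium permeates slightly, and standard CsF internals often contain about 10 mM sodium too. NMDG carries essentially nothing inward and calcium permeates very poorly, so efflux dominates. TTX blocks both directions, so subtraction cannot uncover any hidden influx.

To look for influx, replace the caesium with impermeant NMDG, since caesium efflux alone may mask it. Use 150 mM NMDG, 10 mM EGTA and 10 mM HEPES, brought to pH 7.3 with HCl, with osmolality slightly below the bath's. Avoid sodium, potassium and caesium in titrants and in ATP and GTP salts. Allow five to ten minutes for dialysis, and check that the outward transient has gone.

Confirm expression in sodium, wash it out thoroughly, then compare 2 and 10 mM calcium. Hold at −120 mV, step from −80 to +20 mV, average repeated sweeps, and subtract records in 30 µM TTX. Expect a tiny current at best, as measurable influx isn't guaranteed in HEK cells. It should vanish when magnesium replaces calcium, whereas current from residual sodium should persist. Keep divalents present to protect the seal, and remember that raising calcium shifts activation positive and partly blocks the pore. Run untransfected cells alongside.

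If nothing appears with NMDG inside, report an upper limit relative to each cell's sodium current. You could also try Fluo-4 during pulse trains, using low EGTA and no fluoride, which precipitates calcium. If you simply need a robust calcium influx, use Cav1.2 with its auxiliary subunits.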